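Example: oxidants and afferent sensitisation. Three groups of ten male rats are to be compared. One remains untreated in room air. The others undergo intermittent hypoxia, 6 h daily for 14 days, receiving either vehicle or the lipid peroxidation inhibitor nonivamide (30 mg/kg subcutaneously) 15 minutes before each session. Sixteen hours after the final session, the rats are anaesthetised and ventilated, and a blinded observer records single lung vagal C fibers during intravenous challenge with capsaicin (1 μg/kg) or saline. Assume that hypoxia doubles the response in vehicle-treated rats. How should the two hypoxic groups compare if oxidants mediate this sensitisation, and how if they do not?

The comparison requires the inhibitor to remove oxidant effects while leaving the fibers otherwise able to respond. Nonivamide, whatever its antioxidant activity, is a close analogue of capsaicin and activates the same receptor, TRPV1, with broadly similar potency. It could therefore suppress the response independently of hypoxia.

The amounts show how serious this is. Each 30 mg/kg dose is 30,000 times the 1 μg/kg challenge, and fourteen doses total 420 mg/kg. By comparison, roughly 50 to 125 mg/kg of subcutaneous capsaicin in total produces lasting desensitisation of these afferents in adult rats. Neither slower absorption nor somewhat lower potency offers a meaningful margin. Desensitisation should develop within the first few days, and recovery takes weeks or longer, against a washout of less than a day. The initial doses could also cause severe pain, apnoea and bronchoconstriction just before hypoxia, with possible deaths.

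An inert antioxidant would bring the response from twice control back towards control if oxidants were responsible, and leave it doubled if they were not. With nonivamide, the treated rats should respond far less than the vehicle rats in both cases, probably below the room-air controls and perhaps no more than to saline. Even finding capsaicin-responsive fibers may be difficult, so the apparent protection would say nothing about oxidants. Nonivamide should be replaced with an antioxidant lacking TRPV1 agonism, such as MnTMPyP, with drug and vehicle each tested in both room air and hypoxia, and lung oxidation measured to confirm that the treatment worked.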